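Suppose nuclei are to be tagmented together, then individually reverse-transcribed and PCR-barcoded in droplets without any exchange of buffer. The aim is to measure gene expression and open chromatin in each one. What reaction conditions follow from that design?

One buffer serves two libraries, so tuning either affects both. More magnesium or longer reverse transcription increases RNA counts while decreasing the fraction of ATAC reads in peaks. Hence RNA yield alone cannot decide, and the chromatin readout needs protection.

Two additives, mixed in before encapsulation, provide it without reducing RNA: unamplifiable decoy DNA at 1 µM and a 3′-blocked, Tn5-adapter-complementary oligonucleotide at 0.5 µM, both final. This holds in mouse fibroblasts on one platform, so verify both readouts elsewhere. By default, combine them with 4 mM MgCl₂ and reverse-transcribe for 90 minutes at 42°C.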